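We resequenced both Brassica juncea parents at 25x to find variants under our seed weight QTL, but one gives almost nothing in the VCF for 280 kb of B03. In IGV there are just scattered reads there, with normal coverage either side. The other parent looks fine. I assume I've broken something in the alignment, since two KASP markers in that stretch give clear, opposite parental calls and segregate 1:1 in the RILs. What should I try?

Your alignment is probably fine, given the normal flanks and other parent. My best bet is that this parent lacks the segment, through a deletion or homoeologous exchange. The KASPs don't exclude that, because they could be reading the A homoeologue as the other allele, so that presence or absence of B03 segregates 1:1 like a SNP. They could also be scoring a locus placed wrongly in the reference. The next possibility is a haplotype too divergent to map.

I'd check in this order:

- Inspect the BAM with MAPQ 0 reads and soft clips visible. Sharp edges and pairs spanning the gap support deletion, while mismatch-rich islands over exons suggest divergence. If an unfiltered BAM fills the gap, the problem is ambiguous mapping.
- Plot depth in 10 kb windows across the corresponding A-genome regions, relative to the chromosome average. Roughly doubled coverage points to an exchange, while normal coverage fits a simple deletion.
- BLAST the KASP primers against both subgenomes and map both markers in the RILs, since 1:1 segregation doesn't establish location. Check the raw clusters too: one "homozygote" may be B03 plus its homoeologue, and the other the homoeologue alone.
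- Amplify three or four sites within the gap from both parents with primers that bind both homoeologues, and Sanger sequence them. Where A and B differ, double peaks show both copies and A-only peaks suggest loss of B, which tells you more than an empty lane. Sequenced products spanning the junctions would confirm a deletion or exchange.

If it stays unclear, align to another B. juncea assembly or get long reads from that parent. Keep the region's genes and any duplicated A copies on your candidate list, because their absence or extra dose could be what changes seed weight.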